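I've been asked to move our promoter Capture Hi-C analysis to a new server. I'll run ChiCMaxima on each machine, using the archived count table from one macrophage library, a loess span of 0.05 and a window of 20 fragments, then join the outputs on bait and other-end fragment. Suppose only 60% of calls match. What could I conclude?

This resembles a comparison in which exact matching misleads. Separate libraries catch different sparse subsets of ligation products, so a shared loop can peak on different fragments and be counted as a mismatch. How much this happens varies between labs, and has to be checked whenever replicates are compared.

It takes two samplings to produce that scatter, though, and I have one. Both machines will read the very same counts. Smoothing them and finding maxima involves no random draw, so equivalent installations should return the same fragments. Even a call displaced by one fragment would reflect a computational difference.

At 60%, I could conclude that the two setups aren't doing the same analysis. The exact join is the right test. I'll run it as planned, and trace any mismatches through package versions, default settings and annotation files.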